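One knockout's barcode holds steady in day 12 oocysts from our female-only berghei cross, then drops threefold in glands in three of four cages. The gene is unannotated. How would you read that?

I'd read it as a plausible defect in sporozoite formation, egress or gland invasion. A steady day 12 barcode suggests normal oocyst DNA replication, but doesn't show that sporozoites formed. The male parent also supplies a wild-type allele, so threefold could reflect partial rescue, reduced dosage or a gene needed after haploid sporozoites bud off. A full knockout may be more severe.

The main alternative is sampling noise, so I'd work in this order:

1. Check abundance and read counts in each cage. A well-represented barcode falling beyond the spread of similarly abundant neutral mutants is convincing, especially if the exception was the poorest infection. If it represents only a handful of oocysts, repeat in a small pool at 5 to 10%. If your female parent is a map2 knockout, which may itself impair sporozoite development, treat the hit as provisional and use a hap2 knockout for any repeat.
2. Look in PlasmoDB and the Malaria Cell Atlas for sporozoite expression, and for neighbouring genes the deletion might disturb.
3. If it holds, feed a clonal knockout in a fertile background alongside wild type. Count midgut sporozoites around day 14, then midgut, haemolymph and gland sporozoites on days 18 to 21, over three feeds.

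Low midgut counts indicate failed formation, full midguts with little in the haemolymph indicate failed egress, and normal haemolymph with low glands indicates failed invasion. In that last case, check gliding next.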